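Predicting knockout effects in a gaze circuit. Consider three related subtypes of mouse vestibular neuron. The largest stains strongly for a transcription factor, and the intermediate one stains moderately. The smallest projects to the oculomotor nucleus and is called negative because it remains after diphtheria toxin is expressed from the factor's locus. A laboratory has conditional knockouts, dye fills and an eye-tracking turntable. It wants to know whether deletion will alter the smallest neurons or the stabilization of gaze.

The label "negative" here rests entirely on survival. Ablation divides a continuous range of expression into dead and living cells, and the living may make enough factor to depend on it. With expression already stepping down across the other two subtypes, the third could simply occupy the lowest step.

First, measure its expression. Label the neurons retrogradely from the oculomotor nucleus in controls, perform fluorescent in situ hybridization, and calculate each cell's mean intensity minus background. Use knockout sections to test specificity. If a sensitive assay detects nothing, there is no basis for predicting a direct effect.

Second, rank the subtypes by signal and list the traits that follow that order. If the smallest neurons express the factor and size tracks expression, predict that deletion shrinks all three subtypes. The normal size of the smallest is no lower limit, since it may itself reflect a little factor. Expect recognizable subtypes, with some traits unchanged.

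Third, map each cell and compare matching regions between genotypes. Ask whether changes are greatest where control expression is highest. Confirm identity by markers and projection before blaming unusually small cells on labeling errors.

Fourth, grade the behavior. Measure reflex gain, which is eye velocity divided by head velocity, along with its variability between cycles. Predict a reflex that persists but works less well. Recording only whether the eyes counter-rotate would miss this.

Fifth, count labeled neurons to distinguish changed properties from cell death.

This reasoning draws on a single factor in the retina, and sublethal toxin expression is an inferred explanation. Use it to predict direction and let pilot animals establish magnitude. Because the deletion covers all three subtypes, assigning the effects to gene loss in the smallest requires a projection-restricted knockout.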